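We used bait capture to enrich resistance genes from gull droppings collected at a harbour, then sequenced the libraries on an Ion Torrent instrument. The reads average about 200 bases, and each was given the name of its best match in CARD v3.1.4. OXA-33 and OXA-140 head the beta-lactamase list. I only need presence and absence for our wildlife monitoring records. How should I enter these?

Enter one provisional gene, "OXA-1 family, most likely OXA-4," and note both original labels. In that release, OXA-33 and OXA-140 are shortened copies of OXA-4, so reads from any instrument can tie among them. Align both references against their whole family to see the full-length allele that contains them. Do not substitute the better-known OXA-1, because the sequences point to OXA-4. Then assemble each library and compare the predicted gene with full-length references, checking reference coverage and runner-up hits. Drop "most likely" only if the complete gene distinguishes that allele.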